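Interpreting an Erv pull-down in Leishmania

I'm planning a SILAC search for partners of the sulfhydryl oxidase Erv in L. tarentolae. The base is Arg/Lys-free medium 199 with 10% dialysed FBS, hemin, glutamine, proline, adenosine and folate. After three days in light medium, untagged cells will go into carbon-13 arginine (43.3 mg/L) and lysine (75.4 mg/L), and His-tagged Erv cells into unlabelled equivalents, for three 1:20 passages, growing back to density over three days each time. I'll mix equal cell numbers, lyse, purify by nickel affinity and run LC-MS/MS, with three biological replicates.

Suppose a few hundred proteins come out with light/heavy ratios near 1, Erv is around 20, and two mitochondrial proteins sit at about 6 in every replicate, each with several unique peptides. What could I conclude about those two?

Because the tagged cells are light, incomplete labelling of the heavy control could inflate light/heavy ratios. However, three 1:20 passages dilute old protein 8,000-fold, and dialysed serum supplies little free arginine or lysine. A false ratio of 6 would require roughly 70% of the control protein to remain light, which would also shift the hundreds of background proteins well above 1. They sit at 1, so labelling and mixing worked.

With several peptides each and agreement across three replicates, you can conclude that both proteins are specifically enriched with tagged Erv. They are strong candidate partners or substrates, associated either directly or through a complex.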